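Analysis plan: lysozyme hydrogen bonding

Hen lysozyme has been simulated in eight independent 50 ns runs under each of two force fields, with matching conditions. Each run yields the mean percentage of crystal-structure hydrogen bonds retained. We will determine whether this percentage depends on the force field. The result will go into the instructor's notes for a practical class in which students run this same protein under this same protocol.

A hasty verdict that replicate error bars are too narrow would misjudge this design. They understate uncertainty when a conclusion extends to other proteins, whose variation replicates cannot capture. Our class will use the very protein and protocol we simulated, so scatter between runs is the relevant uncertainty.

We will therefore treat each run as one observation, compare the two groups with Welch's t-test, and give the difference in means with its 95% confidence interval. No additional proteins are needed. The notes will describe hydrogen-bond retention in lysozyme over 50 ns.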